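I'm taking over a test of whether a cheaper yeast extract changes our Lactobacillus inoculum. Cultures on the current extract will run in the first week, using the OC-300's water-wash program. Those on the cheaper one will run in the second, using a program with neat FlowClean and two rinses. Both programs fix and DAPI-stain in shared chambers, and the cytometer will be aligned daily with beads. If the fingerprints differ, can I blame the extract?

Optical drift between weeks is what everyone will ask about, and the daily beads cover it. But the two groups also differ in what passes through the apparatus just ahead of them. A cleaning step is easy to regard as lying outside the experiment, although anything reactive that it leaves on the walls becomes an ingredient of the following assay.

In this design, only the second week's cells could meet protease and detergent. Two rinses don't reliably prevent neat FlowClean from changing DAPI fingerprints, and the same goes for a 10% solution. The explanation is probably residual droplets acting during incubation. Evidence across species is thin, so I can't say how our strain's pattern would move, but any movement would be charged to the extract. We might reject a perfectly good ingredient.

Using neat cleaner in both weeks would balance the design, but might distort both sets of patterns, and it clears cells scarcely better than water anyway. I'll give both groups the same mild wash instead: 5 mL of FlowClean made up to 500 mL with ultrapure water, passed through the syringe, ports, chambers and cytometer connection, and followed by two ultrapure rinses. Some 1–4% of each sample will still reach the next, so I won't build a case on tiny populations. Before starting, I'll split one fresh, live culture among manual staining, water-only washing and this 1% wash, and proceed if the three patterns differ no more than replicates do.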